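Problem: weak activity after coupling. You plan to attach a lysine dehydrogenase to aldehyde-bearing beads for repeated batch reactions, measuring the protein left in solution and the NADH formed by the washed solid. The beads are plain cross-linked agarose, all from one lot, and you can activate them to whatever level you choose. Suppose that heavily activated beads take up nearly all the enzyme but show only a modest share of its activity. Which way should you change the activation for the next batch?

Lower the aldehyde density. Activate a fresh portion of the beads more lightly, offer the same amount of enzyme per gram, and couple, reduce and wash by your normal procedure. A crowded surface ties each enzyme molecule down at many points, which can distort it, and offering fewer anchors is the standard response.

That advice backfires when a lysine dehydrogenase is bound to aldehyde-functionalized lignin. There, sparse aldehydes give far less activity than dense ones, although nearly all the enzyme binds to both. The cause may be unfolding on the exposed hydrophobic backbone, or a difference in porosity between the lignins.

Your carrier, however, is plain agarose from a single lot. It is hydrophilic and adsorbs very little protein, so fewer aldehydes leave no hydrophobic backbone exposed. Its wide pores are formed before activation, so lightly activated beads are just as open to enzyme and substrate. Neither explanation applies to these beads, and there is no reason to coat them. Make the next batch on lightly activated agarose.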